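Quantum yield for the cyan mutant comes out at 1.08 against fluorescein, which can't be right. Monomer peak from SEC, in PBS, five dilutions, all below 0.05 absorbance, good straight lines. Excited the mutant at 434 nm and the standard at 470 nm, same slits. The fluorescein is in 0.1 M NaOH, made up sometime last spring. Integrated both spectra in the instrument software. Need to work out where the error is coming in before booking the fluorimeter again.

My first suspect is the old fluorescein. Months in NaOH may have degraded it, and anything that absorbs without emitting properly inflates the mutant's yield while still giving straight lines. Absorbed CO2 could also have lowered the pH, though it would need to fall below about 8 to matter much. I'll make fresh dye in fresh 0.1 M NaOH and compare absorbance spectra, expecting a peak near 490 nm. A changed shape would implicate the old stock, although a match won't clear it.

Next is the use of two excitation wavelengths, since matching slits doesn't match photon flux. I need to check whether the files were reference-corrected and emission-corrected. A xenon lamp usually delivers more at 470 than 434 nm, so a missing excitation correction would probably push my value down. A missing emission correction could push it up, because the detector typically favours cyan over fluorescein's longer tail. I may be able to apply that one to the saved data.

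I can also check the arithmetic without booking anything. Absorbances must be those at 434 and 470 nm, since using fluorescein's peak value would roughly double the result. The slope ratio needs multiplying by about 0.92 for the standard, and omitting that alone would turn 0.99 into 1.08, though that would still be implausibly high. I'll reintegrate blank-subtracted spectra, excluding scatter and including the whole of both bands. Refractive index is negligible here.

For the repeat, I'll excite everything at 440 nm with the same cuvette, slits and gain, collecting corrected emission from 450 to 700 nm. I'll measure absorbance on stocks at around 0.3 to 0.5 and dilute accurately, because a baseline error of 0.003 matters below 0.05. Running old and fresh fluorescein together will settle the stock question.

I'll also bring mTurquoise2 if available, which should give about 0.93. If that reads high too, I'll switch to coumarin 153 in ethanol, with the refractive index correction, or use an integrating sphere.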